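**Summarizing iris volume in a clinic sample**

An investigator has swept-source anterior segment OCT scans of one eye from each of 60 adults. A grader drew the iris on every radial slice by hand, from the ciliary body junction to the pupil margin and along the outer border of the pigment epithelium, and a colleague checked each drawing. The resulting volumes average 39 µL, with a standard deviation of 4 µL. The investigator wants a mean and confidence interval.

Iris volumes run about 3-3.5 µL low when they come from automatic outlines that stop short of the root and pupil margin. Here, both boundaries were drawn by hand and checked, so that source of error is absent. Adding an offset would count the same tissue twice.

Use the volumes as measured. The 95% confidence interval is the mean ± t × SD/√n, which gives 39 ± 2.00 × 4/√60, or about 38 to 40 µL. Report this interval together with the anatomical boundaries used for tracing.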